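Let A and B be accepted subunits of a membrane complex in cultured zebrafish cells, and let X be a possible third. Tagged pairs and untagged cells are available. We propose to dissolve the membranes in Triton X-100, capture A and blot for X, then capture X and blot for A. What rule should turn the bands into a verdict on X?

The customary rule requires both bands, which mistakes failed recovery for non-membership. A band needs capture, retention and detection all to succeed. If p is the probability that a true member passes forward, and q that it then passes in reverse, requiring both retains pq and sacrifices p(1 − q) despite a positive result.

Such one-way members are common in the ER membrane protein complex of insect-stage *Trypanosoma brucei*. If q is also low in zebrafish, you could wrongly reject X. Laboratories' results disagree, so test A with B first.

Accepting either direction calls for separate evidence. Start with native gels of intact complexes, discounting bands in untagged cells, and titrate detergent downward if X is missing. If A and B precipitate reciprocally but X doesn't, deplete B and look for X persisting without its native band.

A student asks, "Do we know why one direction fails?"

The cause isn't settled. Hidden tags, dissociation on the beads and faint signals are possibilities. Under any of them, accept X if it reproducibly co-migrates and specifically co-precipitates either way.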